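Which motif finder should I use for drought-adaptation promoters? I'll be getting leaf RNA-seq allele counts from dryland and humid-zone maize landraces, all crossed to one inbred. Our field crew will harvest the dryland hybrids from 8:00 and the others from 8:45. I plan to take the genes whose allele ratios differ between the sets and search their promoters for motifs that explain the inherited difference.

Fix the harvest first, because every motif finder inherits your gene list. Allele ratios in field-grown hybrid maize leaves vary with harvest order over a span like yours. Only a minority of genes do this, but they can outnumber those differing between populations, so your motifs could reflect sampling. Whether the clock or field position is responsible remains open. Plant the sets in adjacent pairs within randomised blocks, harvest in field order, and build the list from a model that includes order. If the sets go consecutively, adjustment can't reliably untangle them. In that case, label the list confounded and resample before searching promoters.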